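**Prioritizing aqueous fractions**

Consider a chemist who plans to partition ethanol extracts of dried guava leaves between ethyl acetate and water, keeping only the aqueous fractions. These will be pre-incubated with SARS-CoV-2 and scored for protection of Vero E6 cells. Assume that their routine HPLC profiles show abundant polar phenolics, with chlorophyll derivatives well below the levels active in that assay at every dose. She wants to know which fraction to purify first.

Ranking by protection can mislead when leaf samples carry enough pheophorbide A, a chlorophyll derivative, to explain their activity. Its reported effect varies by laboratory, so such samples call for testing the pure pigment locally. Here, the profiles already place it below active levels, and ordinary ranking is appropriate.

The chemist calculates protection as (sample − virus control) / (cell control − virus control) and compares fractions at matching, non-toxic doses. She should begin purification with the fraction that gives the strongest reproducible protection.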